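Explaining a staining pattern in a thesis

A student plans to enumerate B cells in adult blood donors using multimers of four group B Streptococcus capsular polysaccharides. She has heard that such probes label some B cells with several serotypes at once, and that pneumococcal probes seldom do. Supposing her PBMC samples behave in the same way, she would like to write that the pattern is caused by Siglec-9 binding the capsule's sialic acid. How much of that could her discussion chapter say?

Her sentence combines claims of different strength. She can state plainly that multi-serotype binding persists despite lineage gating and dual labelling, and that Siglecs, especially Siglec-9, cause part of it. That they attach to the capsule's terminal sialic acid is probable, and should be worded so. She cannot assign the whole population to Siglec-9, because blocking is expected to leave some cells. These might involve other receptors, or recognition of a contaminant or epitope common to the preparations.

To say anything about her own samples, she needs the following procedure.

1. Label each serotype with a unique pair of fluorochromes.
2. After Fc blocking and surface staining, divide one sample among buffer alone, 10 µg/mL isotype control and 10 µg/mL anti-Siglec-9 in FACS buffer.
3. Incubate each portion with 2.5 µg/mL multimers for 30 minutes on ice.
4. Score as serotype-specific only the cells bearing one complete pair and no other probe colour. Score multi-serotype cells as a separate class.
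5. Compare both classes across the portions.

The outcome determines the wording. If only anti-Siglec-9 lowers the multi-serotype class, she may write that her data support a contribution from Siglec-9. If the isotype lowers it equally, she should describe an apparently non-specific antibody effect. If neither does, she should name other Siglecs, another source and ineffective blocking as possibilities. Should the single-serotype counts be unaffected, she can say that blocking added little to a gate that already rejected the mixed cells, without offering this as proof of specificity.

The pneumococcal contrast needs similar care. Sialic acid is a likely explanation, but polysaccharide size, source, dose, donors and staining conditions can also differ. Staining the same cells with both probe sets under matched conditions would establish whether the difference lies in the probes, though not which of their features matters.

She should write that the binding is partly Siglec-mediated, probably through sialic acid, and base her frequencies on blocked, exact-pair counts.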